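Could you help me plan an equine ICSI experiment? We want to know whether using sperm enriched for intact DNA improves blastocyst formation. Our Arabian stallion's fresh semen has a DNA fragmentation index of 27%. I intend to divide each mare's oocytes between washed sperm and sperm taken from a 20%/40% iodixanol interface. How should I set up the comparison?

The usual 20%/40% interface pools intact, dead and fragmented sperm, since all float on 40%, so your two groups would receive similarly damaged populations. Fix that first. Bring the semen to 30% iodixanol (1.163 g/ml), with 40% beneath and 20% above, and spin at 1,000 × g for 20 minutes. Damaged cells mostly sink to the cushion, so take your sperm from the 20%/30% interface. Evidence is limited and any embryo benefit is unproven, so verify that fragmentation has dropped, then randomize oocytes within each mare.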